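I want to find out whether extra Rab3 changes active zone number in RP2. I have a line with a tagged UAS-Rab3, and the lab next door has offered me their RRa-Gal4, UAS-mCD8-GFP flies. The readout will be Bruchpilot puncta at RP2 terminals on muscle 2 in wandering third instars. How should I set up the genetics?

A simple cross leaves one driver-GFP chromosome, which at this stage labels essentially only aCC. Two copies add RP2. Labs get different results, so I'll compare both dosages side by side in the borrowed stock.

What matters most is finding tagged Rab3 in RP2 in my final genotype. Missing GFP won't settle that, as weak or earlier expression is possible. If the tag is absent, I'll first try two driver copies and stain again, since I might gain only visibility. I'll count puncta once I've confirmed the tag is there.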